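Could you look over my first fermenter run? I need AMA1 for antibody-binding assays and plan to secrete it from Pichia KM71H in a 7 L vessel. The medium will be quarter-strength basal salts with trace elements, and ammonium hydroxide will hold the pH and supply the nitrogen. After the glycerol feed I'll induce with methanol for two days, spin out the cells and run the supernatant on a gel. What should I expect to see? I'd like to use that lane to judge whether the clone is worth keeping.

What stands out is that all your nitrogen arrives through pH control. With this strain and antigen under that arrangement, proteolysis can begin abruptly and strip every trace of product from the supernatant. Your final lane could be blank even if the clone secretes well, so don't judge it on that lane.

First, make this run a pilot. Take a sample at induction and every three or four hours afterward, including overnight. Measure ammonium in each supernatant and run equal volumes on a reducing gel. If a band builds and then disappears, the clone made AMA1 and it was degraded. Ammonium running out beforehand would support a nitrogen shortage, whereas plenty of ammonium at the time of loss would point to something else.

Second, if the band does go, set up three matched cultures. Give one 5 g/L ammonium chloride in its starting medium, give another the equimolar 5.5 g/L sodium chloride, and leave the third as it was. Sample them on the same schedule.

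Third, check that the unchanged culture loses its product again, since the comparison means nothing otherwise. Protection with ammonium chloride only implicates ammonium. Protection with either addition suggests a salt effect, and protection with neither suggests a different cause.

For production, copy the process known to preserve AMA1 in full before adjusting anything. It uses roughly one-fifth basal salts with 5 g/L ammonium chloride from the outset, EDTA, and reduced copper and cobalt, at pH 6 and 30°C. Induce at an OD600 of 220 to 240, allow 4 to 6 hours for adaptation, and then keep methanol near 0.07% v/v for 12 to 16 hours. The supplement is a likely, though unproven, reason that this combination works. Expect about half of the purified protein to be clipped at specific sites even so.

Book the overnight sampling, and keep the clone if it gives a good band at any point.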